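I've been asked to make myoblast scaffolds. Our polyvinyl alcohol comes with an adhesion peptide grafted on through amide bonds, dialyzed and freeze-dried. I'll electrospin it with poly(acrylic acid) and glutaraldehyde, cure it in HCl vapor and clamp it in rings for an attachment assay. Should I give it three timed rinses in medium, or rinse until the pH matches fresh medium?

Thin mats can curl when wet, but the rings will hold these flat. I pause longer over rinsing something whose active ingredient must stay behind, since loose additives leave with the waste. Peptide merely blended into these fibers does just that, unless its first soak is 12 hours in 1 M NaOH.

That loss requires peptide that is free to diffuse. Mine is covalently joined to the chains being crosslinked, and dialysis has removed the unattached fraction. Rinsing won't break those bonds.

The choice therefore turns on acid removal alone, where a measured endpoint beats a count. I'll go straight into medium and keep changing it until the pH holds at the fresh value.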